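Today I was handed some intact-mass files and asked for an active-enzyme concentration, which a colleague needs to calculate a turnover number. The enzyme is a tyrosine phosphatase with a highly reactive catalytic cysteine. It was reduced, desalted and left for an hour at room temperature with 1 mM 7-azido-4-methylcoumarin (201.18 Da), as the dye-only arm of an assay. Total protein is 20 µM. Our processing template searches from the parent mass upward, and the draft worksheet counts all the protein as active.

First I need to reprocess the raw data with two more species in the table, because the dye may have consumed some catalytic thiol. A reactive cysteine can attack a millimolar aryl azide within an hour without copper or alkyne. The sulfenamide would lie at 201.18 − 28.01 = +173.17 Da, and a sulfur-loss species at −32.06 Da. Our template would miss the latter entirely, so I'll start the window about 100 Da below the reduced parent.

Next I'll assign the peaks. Unmodified protein goes at 0 Da, though it needn't be the largest. I don't expect an adduct that retains the azide. Any low-mass peak needs careful calibration to separate sulfur loss from dehydroalanine at −34.08 Da.

Then I'll request vehicle-only and thiol-blocked samples. Both new peaks should be absent from these if they depend on the azide and a free thiol. I'll also rerun the treated sample with a gentler source. The origin of sulfur loss is unsettled, but if that peak shrinks while the adduct grows, it probably comes from fragmentation. Counting only the adduct would then understate modification.

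Now I can estimate the unmodified fraction from peak areas as A(0)/[A(0) + A(+173) + A(−32)], adding any other protein forms to the denominator. Multiplying by 20 µM gives the unmodified concentration, assuming similar ionization responses. I'll treat it as a provisional active concentration and check it against activity in the vehicle sample. Using the full 20 µM could make the turnover number too low.

The evidence for this reaction in proteins comes from one unusually reactive cysteine and one azide, so I can't guess its extent here. A time course at 1 mM will tell me. For future dye-only arms I'll suggest 7-amino-4-methylcoumarin, which tests the fluorophore without bringing in an azide.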